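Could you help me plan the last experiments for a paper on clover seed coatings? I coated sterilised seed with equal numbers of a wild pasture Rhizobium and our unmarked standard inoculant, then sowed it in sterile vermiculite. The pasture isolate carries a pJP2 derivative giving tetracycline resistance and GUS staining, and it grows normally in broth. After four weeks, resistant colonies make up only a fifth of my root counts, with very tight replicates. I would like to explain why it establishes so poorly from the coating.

First establish whether the isolate declined or merely its plasmid. A sizeable minority of wild Rhizobium isolates shed pJP2 derivatives despite the RK2 par genes. Neither normal growth nor tight replicates excludes this.

1. Sow seed coated with the marked isolate alone. At four weeks, plate root washes without antibiotic and patch 100 or more colonies onto tetracycline. The fraction growing is your retention, r. Test broth after about 20 unselected generations too, but rely on the plant value.
2. Repeat the mixture alongside. If retention is incomplete, run strain-specific PCR on sensitive colonies, which you currently award entirely to the standard inoculant.
3. Without PCR, estimate the true share as p = resistant/(r × total). The competitive index is [p/(1−p)]/[p₀/(1−p₀)], with p₀ the corrected starting share. Loss would explain your entire drop only if r were about 0.4.
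4. Stain nodules from the single-strain plants, where white or patchy ones warn of loss. On mixed plants, white nodules could contain either strain.

If loss is severe, repeat with a chromosomal marker validated against the parent. If retention is near 100%, go on to investigate poor establishment.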